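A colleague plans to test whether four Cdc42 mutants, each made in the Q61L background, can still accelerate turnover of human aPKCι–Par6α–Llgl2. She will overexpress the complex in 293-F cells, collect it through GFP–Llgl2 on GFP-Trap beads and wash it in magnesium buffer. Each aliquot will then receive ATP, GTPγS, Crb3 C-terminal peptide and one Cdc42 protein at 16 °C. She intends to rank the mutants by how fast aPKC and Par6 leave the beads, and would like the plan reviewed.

The detail that matters is that the beads go straight from the wash into ATP. In that state, ATP alone releases about 80% of the aPKC–Par6 within a few minutes, even at 16 °C. An inactive Cdc42 mutant could therefore look almost as good as the parent.

She should preload the complex with Mg-ADP. Although adding a kinase product may seem unhelpful, it suppresses release by ATP alone, while ATP plus regulators still gives full release in about 15 minutes. The likely explanation is that most isolated complex has an empty nucleotide pocket and skips a slow ADP release step. It is also possible that free ADP competes with ATP while the regulators loosen the Par6–Lgl contact. Preloading helps in either case, but she should report dissociation and make no claim to have measured nucleotide exchange.

The following conditions work, though they may not be optimal.

1. Split one batch of washed beads in buffer containing 10 mM MgCl2. Preincubate half with 10 µM ADP and half with buffer at 16 °C.
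2. Give each half 100 µM ATP, with and without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide. Use real ATP, because the complex stays bound with AMP-PNP.
3. Blot bound aPKC and Par6 at 2.5 and 15 minutes.
4. Run the mutant time courses under the conditions this pilot supports, alongside parental Q61L, ATP alone and regulators without ATP.

If the mock-treated complex already holds in ATP and comes off with regulators, she can skip preloading. If release stays fast despite ADP, she should titrate its concentration or the loading time. If ADP suppresses release and the regulators restore it, she should preload every sample before ranking the mutants.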